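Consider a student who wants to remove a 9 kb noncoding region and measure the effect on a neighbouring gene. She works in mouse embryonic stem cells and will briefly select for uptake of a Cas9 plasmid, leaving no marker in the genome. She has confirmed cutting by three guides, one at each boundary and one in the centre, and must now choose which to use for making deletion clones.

She should use the usual pair of boundary guides. One central cut with donor arms of at least 800 bp suits Plasmodium knowlesi, which lacks canonical end joining, so that its cut cells generally repair from the donor or die. Mouse cells rejoin breaks readily, and a central cut would mostly leave survivors with small indels. Two cuts let that same pathway join the outer ends and drop the intervening DNA. She should deliver both guides, isolate clones, amplify across the new junction, and confirm that neither allele retains the region.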